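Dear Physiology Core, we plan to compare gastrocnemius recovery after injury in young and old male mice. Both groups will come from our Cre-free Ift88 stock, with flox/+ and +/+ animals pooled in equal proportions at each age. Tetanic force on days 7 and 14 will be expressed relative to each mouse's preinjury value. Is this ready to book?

Most reviewers would ask about old mice starting out weaker, but normalizing each animal to itself covers that.

We did pause over a reference group containing modified animals, because a baseline that is already depressed leaves less decline to detect. In narcoleptic mice, for example, brainstem cannulation and vehicle infusion can almost eliminate the attacks that a drug is meant to suppress. Likewise, when Cre deletes one Ift88 allele in adult muscle stem cells, ciliation and regeneration can both fall, and such controls would hide part of a deficit.

For that to happen, the allele must actually be excised. Your stock has no recombinase, so its flox/+ mice keep two working copies. With neither age group carrying Cre, there is also no Cre effect to match. Pool the genotypes as proposed, and send us your dates for the baseline, day 7 and day 14 recordings.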